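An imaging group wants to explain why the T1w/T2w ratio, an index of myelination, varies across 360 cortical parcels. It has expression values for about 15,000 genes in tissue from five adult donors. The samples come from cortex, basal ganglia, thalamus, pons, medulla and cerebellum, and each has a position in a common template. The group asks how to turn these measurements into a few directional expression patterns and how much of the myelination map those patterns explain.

Fit the patterns on samples from the entire brain, and select cortex only when mapping the scores. The reason follows from how expression varies with position.

Suppose each sample's expression reflects its place along a few anatomical axes. Then X = YB + E, where X is centered expression, Y is position, B holds each gene's slopes, and E is everything else. Partial least squares (PLS) finds gene weights from the cross-product XᵀY = BᵀYᵀY + EᵀY. The axes emerge clearly when the first term dominates. Within cortex, expression differences are small. Other structures add large differences tied to position, which can sharpen the weights. This argument does not carry over to PCA, which ignores position.

1. Correct donor effects across all structures together, because centering each structure would subtract those differences.
2. Set Y to standardized (|x|, y, z), which pools the hemispheres.
3. Choose the number of PLS components by repeated tenfold cross-validation on 70% of samples, expecting about three. Test coordinate prediction on the remainder, and also hold out whole donors.
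4. Refit on all samples and compute T = XR, with R the fitted rotation matrix. Look for roughly rostral-caudal, dorsal-ventral and medial-lateral patterns.
5. Now take the cortical scores and interpolate them onto the surface by distance weighting, tuning the smoothing on held-out scores. Average scores and T1w/T2w within the same 360 parcels.
6. Fit T1w/T2w = b₀ + b₁T₁ + b₂T₂ + b₃T₃ + error. Compare its R² with spin nulls and a coordinates-only model.
7. Repeat with cortex-only PLS and bootstrap the R² difference.
8. Refit on genes shared with an independent adult dataset, apply the model there, and correlate regional scores. Expect the third gradient to be least stable.

Step 7 matters because the advantage is known from only one atlas and could partly come from having more samples. A developmental origin for the axes remains an interpretation.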